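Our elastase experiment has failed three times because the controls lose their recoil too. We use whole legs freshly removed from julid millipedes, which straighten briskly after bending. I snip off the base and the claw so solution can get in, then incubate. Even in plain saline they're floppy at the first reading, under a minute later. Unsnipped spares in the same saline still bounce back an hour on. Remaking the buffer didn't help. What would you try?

I'd try keeping the legs sealed. My best bet is that the recoil depends on trapped haemolymph, which snipping releases. A millipede's narrow coxa can apparently hold fluid in a detached leg, so bending itself builds the pressure that straightens it. That needs checking in julids, but failure within a minute, with the spares unaffected, points to the cuts. The other candidate is that you're severing an elastic strand or its anchorage at one end.

To separate these, compare about five fresh legs each left intact, cut at the base only, cut at the claw only, or pricked through the side of a segment, away from joints and tendons. Film the same bend and release before and immediately after. If the prick alone abolishes recoil, pressure is strongly implicated, and there may be little spring for elastase to digest. If legs tolerate a clearly open hole but fail after a particular cut, look for an attachment there.

For pressure, confirm by sealing a fine glass capillary into the base, closing other openings and gradually raising a saline reservoir. If recoil returns and you still want to test for a small elastic contribution, deliver elastase that way and compare with saline and heat-inactivated enzyme at equal pressure. If cannulation is too fiddly, microinject through the base and tie it off behind the withdrawing tip. For an attachment, leave both ends intact and use the side hole.

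Hold off on more elastase until sham controls stay springy for the full incubation. Bend all legs equally often, as repeated bending alone can slow recoil. Check treated legs for leaks with dye, since a leaky membrane could mimic a digested spring.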